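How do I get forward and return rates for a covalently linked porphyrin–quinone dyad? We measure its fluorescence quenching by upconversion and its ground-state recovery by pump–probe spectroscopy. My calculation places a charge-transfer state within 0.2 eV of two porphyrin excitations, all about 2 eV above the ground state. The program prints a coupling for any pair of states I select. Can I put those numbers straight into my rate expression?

**Best answer:** Recompute them with multistate fragment charge difference first, especially the return coupling.

A pairwise coupling is roughly proportional to the energy gap times the off-diagonal charge difference. Mixing with your porphyrin excitations can contaminate that charge, and the 2 eV gap magnifies the error. Return couplings may be inflated 30- to 100-fold even for a fairly pure charge-transfer state, whereas forward couplings tend to move threefold or less, up or down.

Assemble the donor-minus-acceptor charge matrix over the ground state and all low-lying excitations, including bright ones. Diagonalize it and sort the eigenvectors into neutral (eigenvalues near 0) and charge-transfer (near ±2) sets. Rotate the adiabatic Hamiltonian into that basis, then rediagonalize inside each set. The elements connecting the sets are your couplings. If they are weak and the states are localized, use them in Marcus–Levich–Jortner rates.

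The effect is not seen consistently across labs, so don't simply divide by those factors. Check your dyad by adding higher states until the couplings settle, and compare the predicted kinetics with your recovery trace.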